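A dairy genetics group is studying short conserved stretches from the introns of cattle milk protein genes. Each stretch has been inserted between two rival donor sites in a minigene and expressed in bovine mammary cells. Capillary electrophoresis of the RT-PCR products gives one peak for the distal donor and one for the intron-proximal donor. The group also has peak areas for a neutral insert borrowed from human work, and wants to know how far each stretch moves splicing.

Each spliced transcript uses one donor, so the natural measure is D = distal / (distal + proximal). Write an insert's value as D = B + a + e, where B is the reporter's baseline, a is the insert's activity and e is transfection noise. Subtracting a control leaves a(candidate) − a(control), plus noise. Replication shrinks the noise but leaves a(control) untouched.

Can we assume that term is zero? Selection against exonic motifs does not exclude the hundreds of short intronic ones, which in this position usually suppress the proximal donor. Thus a(control) may well be positive, making suppressors read as zero and inert stretches as enhancers. A tie with one control leaves activity unresolved, and a tie with a known suppressor suggests possible suppression.

The procedure follows from needing that term to be small.

First, identify predictable activity. Screen controls and their junctions against exonic enhancers, exonic silencers and all members of conserved intronic motif families. Lacking a catalog, take mammalian alignments of the 400 intronic bases on either side of internal exons, and flag five- to seven-base words conserved more often than others of equal length, by chi-squared test at Bonferroni-corrected p below 0.001.

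Second, and most important, sample the activity that screening cannot predict. Measure six to nine unrelated, length-matched controls in triplicate. Reclassify and report those with both a motif and its expected shift, keeping unexplained outliers in view.

Third, estimate activity as D(candidate) minus the mean D of the retained controls, using, for example, a t test at p below 0.01. The spread among control sequences is the yardstick for effect size.

Fourth, since averaging cannot cancel a shared lean, repeat against the retained control with the highest D.

The expected direction rests on limited evidence, mostly from duplicated motifs in human cells, so check it with the panel in these bovine cells. Function in the native milk genes requires separate evidence.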